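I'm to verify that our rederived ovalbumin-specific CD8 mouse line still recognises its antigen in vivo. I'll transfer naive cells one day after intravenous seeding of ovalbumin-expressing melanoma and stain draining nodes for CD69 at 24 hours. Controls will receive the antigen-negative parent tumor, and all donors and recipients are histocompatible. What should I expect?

Rejection of donor cells isn't a concern, given the matched mice.

I do notice that I'm sampling in the wake of an injection, which can make a model look more capable than it later proves. Dying cells probably explain the unusually good IFNγ after day 1 transfers. Established nodules can activate cells in tumor-free nodes yet yield few effectors, even without growing progressively. Results elsewhere are mixed, so any later study of function should check this.

But my question stops at recognition. The boost may well occur, and still CD69 induction is similar after early and late transfers. Whether antigen comes from debris or nodules, responding to it answers my question.

I'll keep day 1 and harvest at 24 hours. If the line is sound, CD69 should rise clearly above the parent-tumor controls.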